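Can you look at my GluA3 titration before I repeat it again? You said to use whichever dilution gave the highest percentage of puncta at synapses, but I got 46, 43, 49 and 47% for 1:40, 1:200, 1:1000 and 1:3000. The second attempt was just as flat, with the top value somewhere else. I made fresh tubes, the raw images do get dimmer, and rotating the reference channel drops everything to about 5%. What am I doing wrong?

Your staining is probably fine, and my advice to pick the highest percentage was wrong. Dilution can remove synaptic and nonsynaptic puncta in proportion, leaving the percentage flat even when most synapses go undetected, so your shifting winner is noise. The percentage is more useful for comparing different GluA3 antibodies. The 5% rotated control shows that the association is real.

Reanalyze your existing images before repeating anything:

- Count GluA3-positive synapses per cubic micron at each dilution and subtract the rotated count.
- Set thresholds by one rule relative to background, since automatic rescaling can hide signal loss.
- Choose the most dilute condition that keeps the corrected density near its maximum in both runs, probably 1:40 or 1:200.

If density is also flat across all four dilutions, 1:1000 leaves a sensible margin. If it is still climbing at 1:40, use that for now and try a longer incubation.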